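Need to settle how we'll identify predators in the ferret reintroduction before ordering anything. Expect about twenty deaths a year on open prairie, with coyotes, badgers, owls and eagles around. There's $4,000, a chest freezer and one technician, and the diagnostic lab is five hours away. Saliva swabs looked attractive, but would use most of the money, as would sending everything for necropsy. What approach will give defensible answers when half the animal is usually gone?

I'd base the identifications on a prompt site investigation and a standard skinning examination by your technician, swab every carcass, and pay for lab work only on selected cases. Swabs are cheap to collect and store, and DNA alone can't separate a killer from a scavenger.

Allow roughly $500 for supplies, $500 for training with a pathologist, $1,400 for five or six necropsies with shipping, $1,100 for one batch of DNA tests and $500 in reserve. Get quotes first, and ask whether your wildlife agency will do the necropsies free.

Check collars daily if you can and aim to arrive within 24 hours, because speed matters more than any test. Photograph everything with a scale and search about 30 metres around for tracks, digging, scat, feathers and whitewash. Before moving the remains, take duplicate swabs from the collar and the fur around punctures, and dry them in paper envelopes with silica gel. Look inside the mouth, photographing any feathers and storing them dry for identification. Then skin whatever is left, looking for bleeding beneath wounds, which shows that the ferret was alive when injured.

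Coyotes tend to crush the chest or neck and often leave or bury the body. Fresh excavation with remains underground suggests a badger. Talon punctures, plucked fur and stripped bones indicate a raptor, although you often won't separate owl from eagle without feathers or the time of death. Raptor feathers in the mouth may mean that the ferret bit its attacker, and can remain after the wounds are eaten. That sign is untested in ferrets, so check it against the site evidence, and don't exclude a raptor because the mouth is empty.

Send intact, unexplained or clustered deaths to the lab chilled by overnight courier, and freeze the rest. Plague is a real risk to both ferrets and staff, so agree on protective equipment, flea control and testing with your veterinarian, and don't open suspect carcasses yourselves. Spend the DNA money on fresh cases with bleeding bite wounds where the mammal is uncertain. If most turn out that way, shift more of the budget to DNA.

Write down criteria for confirmed, probable and undetermined before the first death, and have a second person score the photographs independently. A chewed collar alone should stay undetermined.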